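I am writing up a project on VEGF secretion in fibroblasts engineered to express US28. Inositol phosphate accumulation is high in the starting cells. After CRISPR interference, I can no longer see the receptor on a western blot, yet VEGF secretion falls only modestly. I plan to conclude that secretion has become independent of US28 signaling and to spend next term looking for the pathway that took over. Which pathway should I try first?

First find out whether US28 signaling stopped. This receptor acts as though it has a large reserve even without agonist. A tenfold reduction can leave about half the inositol phosphate output, and amounts invisible on a blot can still signal strongly. That could be sustaining your VEGF.

Measure inositol phosphates in starting, repressed and receptor-negative fibroblasts, dividing counts by total incorporated label. The activity left is (repressed − negative)/(starting − negative). Blot serial dilutions of starting lysate at several exposures to learn how much protein a blank lane could hide.

Next, vary the strength of repression and plot VEGF against measured activity. Include a true knockout of the receptor in your engineered line, and ideally restore either working or coupling-defective US28. If excess secretion disappears in the knockout and returns only with working receptor, it still depends on US28 signaling. If it persists with inositol phosphates at background, start your search.

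The estimate of one half rests on limited evidence, and VEGF may follow a different curve, so measure both outputs.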